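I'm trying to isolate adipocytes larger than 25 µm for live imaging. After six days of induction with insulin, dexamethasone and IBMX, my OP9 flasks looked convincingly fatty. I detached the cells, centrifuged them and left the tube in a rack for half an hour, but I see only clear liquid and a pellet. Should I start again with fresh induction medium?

Examine that pellet before starting over. At day six, OP9 pellets normally contain all stages, about 7–40 µm, with plenty of cells exceeding 35 µm. Some other cultures, including C3H10T1/2, can produce floating adipocytes, but the difference is unexplained, and a bare surface does not show that induction failed.

Check both the resuspended pellet and the upper liquid for nucleated, droplet-rich cells before discarding either. If your adipocytes have sunk, recover them by gentle size separation, such as a micropillar array calibrated to your cutoff. Conventional fluorescence sorting can cost half or more of the large cells.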